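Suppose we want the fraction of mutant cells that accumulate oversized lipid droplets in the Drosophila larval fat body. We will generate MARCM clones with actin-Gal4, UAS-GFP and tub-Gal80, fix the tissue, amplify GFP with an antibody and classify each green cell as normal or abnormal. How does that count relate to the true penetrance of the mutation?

The pairing of actin-Gal4 with tub-Gal80 deserves attention. In one set of these stocks, ovarian follicle cells show apparently leaky GFP from stage 6. That makes leak worth checking in fat body, although the ovarian cutoff cannot be transferred.

Let m be the fraction of cells that are mutant, all assumed green, and L the fraction of other cells that are also green. The total green fraction is m + (1 − m)L. If only mutant cells are abnormal, with penetrance P, then:

Apparent penetrance = P × m / [m + (1 − m)L].

Thus, when non-mutant green cells are as numerous as mutant ones, penetrance appears halved. The simple count recovers P when L is zero.

To check that condition, count green cells in larvae lacking only FLP. Match age, heat shock, temperature, dissection, staining and imaging. Match Gal80 copies too, since an extra copy could mask leak.

If controls are dark and experimental larvae have clones, use the simple count. If controls are green, mark clones independently of Gal4, for example by nuclear RFP loss, handling gently and excluding damaged patches.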